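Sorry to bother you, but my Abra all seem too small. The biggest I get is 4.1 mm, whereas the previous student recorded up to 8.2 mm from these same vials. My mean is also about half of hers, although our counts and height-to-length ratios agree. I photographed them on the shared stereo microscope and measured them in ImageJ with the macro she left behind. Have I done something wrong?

Probably not. An exact factor of two with matching counts and proportions points to calibration. Most likely her macro has a fixed scale, and you used a different zoom or auxiliary lens. Otherwise, your images may have half her pixel width through camera binning or resizing.

Put your biggest shell against a ruler to see whether it's nearer 4 or 8 mm, since the error could also be hers. Then photograph a stage micrometer at your settings, calibrate with Analyze > Set Scale, and update any scale line or conversion factor in a copy of the macro, which could otherwise override your calibration.

If yours are off and your settings were constant, just rescale the existing measurements. If the zoom varied unrecorded, rephotograph with a scale in view.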